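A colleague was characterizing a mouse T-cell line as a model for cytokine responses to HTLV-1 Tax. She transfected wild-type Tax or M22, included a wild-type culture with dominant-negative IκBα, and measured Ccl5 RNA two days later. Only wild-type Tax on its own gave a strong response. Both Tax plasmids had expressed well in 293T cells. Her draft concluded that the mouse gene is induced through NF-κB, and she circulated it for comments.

The conclusion needs a Tax blot from the mouse cells themselves. In human T-cell lines, Tax can turn over faster when NF-κB is inactive, regardless of the promoter driving it and with little change in its message. M22 and the IκBα construct may therefore be two ways of supplying too little Tax, and a kinase inhibitor would be a third. Expression in 293T cells is poor reassurance because the mutants accumulate almost normally there. Findings vary among laboratories and may not carry over to mouse cells, so she should test this directly.

She should measure Tax protein and mRNA in the cultures used for Ccl5, keeping the blot within its linear range. If protein is unchanged, this objection lapses. If it is lower, she should reduce the wild-type plasmid stepwise, balance the DNA with empty vector, and graph Ccl5 induction against Tax protein.

Her claim gains support if the blocked samples sit well beneath that graph at Tax levels that normally give clear induction. If they sit on it, the shortage of Tax could account for her result.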